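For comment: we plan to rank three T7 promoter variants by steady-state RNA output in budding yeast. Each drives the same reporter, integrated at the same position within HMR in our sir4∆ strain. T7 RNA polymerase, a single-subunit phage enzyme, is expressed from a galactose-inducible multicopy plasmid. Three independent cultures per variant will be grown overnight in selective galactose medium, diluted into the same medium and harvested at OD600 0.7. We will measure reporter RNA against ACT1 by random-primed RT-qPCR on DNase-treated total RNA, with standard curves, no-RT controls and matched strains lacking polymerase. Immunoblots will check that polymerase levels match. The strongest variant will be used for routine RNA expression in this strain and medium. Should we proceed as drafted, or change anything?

The ranking needs to predict which construct yields the most RNA in this strain and medium, so a complication matters only if it distorts the measurement or differs from eventual use.

Silencing is the first candidate, because HMR normally carries repressive chromatin. Sir4 is known to be essential for that silencing, however, and all variants occupy the same position in the deletion strain. Derepression could allow host transcription through the reporter, but the matched strains lacking polymerase will reveal that background.

Saturation deserves more thought. A galactose-driven multicopy plasmid could supply thousands of polymerase molecules to a single promoter, and a thousand in a nucleus of about three femtolitres is roughly 0.5 µM. Even allowing for inefficient nuclear entry and nonspecific binding, variants differing in affinity might all be nearly fully occupied, leaving promoter escape to set the rate. That would undermine a claim about intrinsic promoter strength. Here, the same polymerase supply will be used routinely, so a tie would be a valid practical answer.

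RNA fate is another possibility. T7 transcripts generally lack normal capping and polyadenylation, and variants that alter the first transcribed bases could alter decay. Random priming avoids dependence on a tail, and any stability difference properly belongs in steady-state output. Poor translation is irrelevant when the product sought is RNA. Low abundance could make genomic DNA troublesome, but DNase treatment and no-RT controls address that.

Induction lag is also unlikely to matter. Overnight growth allows several doublings and many lifetimes of an RNA that probably decays within minutes to tens of minutes, and dilution into the same medium maintains induction. Plasmid copy number will vary between cells, but each culture averages millions of them, and the immunoblots check for systematic differences. Three cultures should resolve roughly twofold differences, although near ties may remain unresolved.

None of these possibilities is likely to select the wrong construct for the stated purpose. Confidence in the design is high, and the work should proceed as drafted.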